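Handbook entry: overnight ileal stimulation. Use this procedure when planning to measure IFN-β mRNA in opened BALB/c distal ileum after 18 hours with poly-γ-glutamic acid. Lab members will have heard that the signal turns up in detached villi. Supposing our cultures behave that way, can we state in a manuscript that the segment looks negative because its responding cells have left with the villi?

Present that as the leading explanation, short of an established cause. You can state outright that the transcript rises in shed villi without clearly rising in the remaining wall or patches. Breaking off might also promote the response by letting agonist reach the villus core.

1. Match 1-cm treated and control segments by animal and presence of a Peyer's patch, because patch-bearing segments yield more responsive villi.

2. Keep all medium and add gentle cold PBS rinses. This matters most, as discarding shed villi hides the induction.

3. Spin at 500 × g for 5 minutes at 4 °C, treating these settings as provisional until you see pelleted villi by microscopy.

4. Lyse the pellet immediately to protect its RNA. Homogenize the segment separately so that each fraction can be read.

5. Compare pellet RNA yield and integrity across groups, since treatment could affect shedding or survival.

6. Normalize with ΔCq = target Cq − reference Cq, and report 2^−(treated ΔCq − control ΔCq) by fraction and segment type.

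Put the expression pattern in the Results, and offer cell departure in the Discussion as its likely cause.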